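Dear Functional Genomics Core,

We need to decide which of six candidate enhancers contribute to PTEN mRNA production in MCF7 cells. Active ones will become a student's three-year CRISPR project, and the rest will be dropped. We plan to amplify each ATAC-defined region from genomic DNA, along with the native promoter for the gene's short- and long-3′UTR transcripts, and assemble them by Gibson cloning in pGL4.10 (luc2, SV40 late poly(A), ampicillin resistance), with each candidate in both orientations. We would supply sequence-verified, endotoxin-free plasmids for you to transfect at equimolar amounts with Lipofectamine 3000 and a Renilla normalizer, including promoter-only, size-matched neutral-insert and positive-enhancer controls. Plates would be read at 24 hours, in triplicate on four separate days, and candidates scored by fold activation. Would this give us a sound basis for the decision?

Because inactive candidates will be dropped for good, I am most concerned with how a real enhancer could score as negative on a plate where every control behaves. Promoter incompatibility is one route, but you use the native PTEN promoter in the relevant cells. Insert size, orientation and DNA quality are also covered, and 24 hours is a reasonable time to read luciferase.

That leaves me looking at what the reporter replaces. PTEN makes short- and long-3′UTR transcripts by choosing among polyadenylation sites, so its mRNA output depends on cleavage efficiency as well as initiation. An enhancer can influence that processing, plausibly through factors recruited to the promoter and polymerase. If a candidate improves cleavage at a relatively weak proximal PTEN site, it could raise mature mRNA output or shift isoforms with little change in initiation. Your vector ends in the SV40 late signal, which is already very efficient and leaves almost nothing to improve. Such a candidate would look inactive, while a conventional positive enhancer would work perfectly. Neither Renilla nor the neutral insert would expose the loss.

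Plasmids also lack native chromatin and genomic distance, so an active fragment might not regulate PTEN itself. The CRISPR project would reveal that mistake early, however, whereas nobody would revisit a discarded candidate.

I would therefore make two changes before using this screen to decide. First, test the candidates and controls in parallel constructs in which the PTEN proximal polyadenylation signal, with its flanking elements, replaces the SV40 signal. Compare fold activation within each backbone, since greater activation with the PTEN signal would suggest an effect on processing. Second, before dropping any candidate, silence it at the native locus with CRISPR interference and measure total and long-3′UTR PTEN mRNA. I am fairly confident that the current design has this blind spot. I cannot tell whether any of your six falls into it, but the risk is too consequential to leave untested.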